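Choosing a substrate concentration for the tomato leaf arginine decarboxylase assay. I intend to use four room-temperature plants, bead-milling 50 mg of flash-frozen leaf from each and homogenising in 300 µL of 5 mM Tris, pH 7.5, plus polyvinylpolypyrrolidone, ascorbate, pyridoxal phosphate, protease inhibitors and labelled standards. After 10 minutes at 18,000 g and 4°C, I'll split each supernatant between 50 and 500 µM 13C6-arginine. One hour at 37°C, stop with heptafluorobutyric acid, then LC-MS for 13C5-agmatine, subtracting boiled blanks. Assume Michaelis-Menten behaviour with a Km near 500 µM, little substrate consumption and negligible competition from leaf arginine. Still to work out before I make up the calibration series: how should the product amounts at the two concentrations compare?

With little substrate consumption, product formed in an hour is proportional to the initial rate, which is Vmax multiplied by S/(Km + S). For a Km of 500 µM, the rate at 50 µM is 50/550, or about 0.091 of Vmax. At 500 µM it is 500/1000, or 0.50 of Vmax. Splitting each supernatant gives both reactions the same enzyme concentration, so differences between plants cancel in the paired ratio.

One concern is the weak buffer. Roughly 45 µL of leaf sap enters 300 µL of 5 mM Tris, and leaf acids, ascorbate and warming to 37°C could all pull the pH below 7.5. Both halves share that shift, however, so it should mainly affect absolute activity. The extra 0.45 mM arginine is small beside the combined buffering of Tris and extract, particularly as a neutral stock. Even a twofold error in Km would only move the ratio to 4 or 7.

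Another concern is loss of product through agmatine metabolism in the crude extract, or loss of enzyme activity during the hour. At low agmatine concentrations, removal should be approximately first order and take a similar fraction from each reaction. Shared enzyme decay likewise cancels. Either could reduce the yields, but a substantial change in their ratio would require strongly concentration-dependent losses, which nothing here suggests.

The 500 µM reaction should therefore give about 5.5 times as much blank-subtracted 13C5-agmatine as the 50 µM reaction, for a tenfold increase in substrate. The calibration series should cover that spread plus variation between plants, for which roughly two orders of magnitude is a sensible starting range, positioned using one pilot extract. The 500 µM condition will give the stronger signal, although it reaches only half of Vmax.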